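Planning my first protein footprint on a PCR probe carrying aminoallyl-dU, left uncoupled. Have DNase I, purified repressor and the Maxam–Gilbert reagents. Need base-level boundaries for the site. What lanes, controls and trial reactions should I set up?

Start with a DNase I titration on free probe, then run a repressor titration beside G and A+G ladders made from that same probe, since aminoallyl-dU can shift mobility. Use one 5′-labelled primer, place the site about 50 to 120 bases from the label, and gel-purify the product.

First confirm binding by gel shift alongside an ordinary dT probe, because the amines sit in the major groove and may alter recognition. If binding suffers, map with the unmodified probe.

For the trial, use 50 µl of binding buffer containing 5 mM magnesium chloride, 1 mM calcium chloride and about 20,000 cpm of probe, if radiolabelled. Try threefold dilutions of DNase I from about 0.3 to 0.003 units for exactly one minute at room temperature. Stop with an equal volume of 20 mM EDTA, 1% SDS and 200 mM NaCl plus carrier, then phenol-extract and precipitate. Choose the dose giving an even ladder with about two thirds uncut. Include any competitor DNA in this trial, since it consumes enzyme.

On the main gel, load undigested probe, repressor without DNase to reveal contaminating nuclease, and five repressor concentrations spanning roughly 0.1 to 100 times the dissociation constant, equilibrated for 30 minutes. Flank those with repressor-free digests and ladders, keeping protein storage buffer constant. An inducer or mutant-site control tests specificity. Run equal counts on a 6 to 8% urea gel at about 50 °C.

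When assigning boundaries, expect bands at aminoallyl-dU in both ladders, since it cleaves where thymine doesn't, and counting those as purines would misplace the site. Their strength in your probe is uncertain, so compare the pattern with ladders from the dT probe on the trial gel. Remember too that chemical cleavage destroys the named base and leaves a 3′ phosphate, while DNase I leaves a 3′ hydroxyl. Ladder bands therefore run about one to one and a half positions faster than DNase fragments ending at that base.

Repeat with the other strand labelled. DNase I cuts unevenly and overestimates the site by several bases, so for finer contacts follow up with DMS protection, scoring only guanines, or hydroxyl radical footprinting.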